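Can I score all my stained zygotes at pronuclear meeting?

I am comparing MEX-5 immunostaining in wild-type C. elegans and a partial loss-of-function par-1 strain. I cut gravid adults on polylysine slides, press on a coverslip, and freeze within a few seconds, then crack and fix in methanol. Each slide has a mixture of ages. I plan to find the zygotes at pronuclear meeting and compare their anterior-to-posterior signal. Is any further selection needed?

Picking embryos solely by their stage at measurement is the standard approach, and it has a weakness in live imaging. A weakly polarizing mutant may have spent polarity establishment squeezed under the coverslip, which can make its gradient variable. That concern comes from experience with just one par-1 mutant, but it is why live embryos are best accepted only if maternal pronuclear migration was underway or finished at mounting.

Your slides freeze seconds after the coverslip goes on. Any zygote fixed at pronuclear meeting had therefore polarized before you pressed it, and you need no extra selection.

Carry on with your plan. Identify intact zygotes at meeting using a DNA stain, without looking at MEX-5. Image their midplanes with identical, nonsaturating settings. Average along a broad lengthwise stripe, and place the anterior and posterior windows at fixed fractions of embryo length. Subtract nonspecific staining background from both means, then divide anterior by posterior. Stain the strains in parallel on several slides, and keep mitotic embryos out of this comparison, because a weak gradient may have faded by then.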